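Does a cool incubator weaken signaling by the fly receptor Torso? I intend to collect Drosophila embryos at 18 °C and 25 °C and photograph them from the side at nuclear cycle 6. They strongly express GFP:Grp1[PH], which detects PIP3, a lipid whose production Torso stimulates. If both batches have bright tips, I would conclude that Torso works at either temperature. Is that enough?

No. Early Drosophila embryos strongly expressing this sensor have two bright tips even without maternal Torso. At each temperature, photograph embryos from wild-type and torso mutant mothers with matched settings. If mutant tips go dark, keep your assay. Otherwise, give the mutants a membrane marker and lower PI3K, the PIP3-making enzyme. Sensor loss relative to the marker would suggest genuine PIP3, while matching marker enrichment calls for normalizing to it. Failing both, try weaker expression. Compare temperatures only with a measure that separates mutants from wild type.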